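Fly neurons expressing the death gene hid can be almost gone in adults, yet retain about half their dendritic signal while their neighbours are growing. Killing and clearance take days. The remnants possibly keep supplying contact cues, which would make the neighbours seem less responsive to their removal.

I have also been reading about Rx-cre, which can delete a gene throughout the nasal side of the mouse retina while sparing patches elsewhere. Sections through those patches make an essential gene look partly optional. In both cases, coverage at one time or place says little about another.

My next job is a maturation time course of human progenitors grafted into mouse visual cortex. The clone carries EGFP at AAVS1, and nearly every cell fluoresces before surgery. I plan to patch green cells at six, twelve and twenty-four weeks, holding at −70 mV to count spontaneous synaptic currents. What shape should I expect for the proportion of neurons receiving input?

I would be stretching one early check over six months and every cell state. As with the flies, it comes from the wrong date. As with the retina, the exceptions may be concentrated in one part of the population. Mine would vanish from the sample, though, so I have to go looking for them.

The particular fact I need is that human progenitors can silence a reporter on becoming neurons, even at AAVS1. If mature cells fade most, my curve should rise too slowly or flatten early, suggesting that integration has stalled. The evidence is too thin to say by how much.

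At each age I will select STEM121-positive, MAP2-positive cells with EGFP hidden, then measure f, the fraction natively bright enough to target. If a proportion v of visible neurons has input, the graft-wide value lies between fv and fv + 1 − f, before sampling error. To narrow that range, I will patch dark cells too, fill them, and verify that they are human neurons.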